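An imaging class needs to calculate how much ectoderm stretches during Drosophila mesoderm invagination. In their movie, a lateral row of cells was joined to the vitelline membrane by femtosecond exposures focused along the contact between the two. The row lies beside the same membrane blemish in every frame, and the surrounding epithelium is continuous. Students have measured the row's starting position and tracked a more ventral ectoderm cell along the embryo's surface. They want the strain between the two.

Let a(t) and x(t) be the row's and cell's positions along the surface. The tissue between them has length L(t) = x(t) − a(t).

Had the laser been focused 2–5 μm inside the tissue, the row could detach midway, and assuming constant a would overstate stretching. Here it was focused at the interface, which gives lasting attachment, and the row never leaves its landmark.

Thus a(t) = a(0), and the ordinary calculation holds for every frame:

Strain = [L(t) − L(0)] / L(0) = [x(t) − x(0)] / [x(0) − a(0)].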